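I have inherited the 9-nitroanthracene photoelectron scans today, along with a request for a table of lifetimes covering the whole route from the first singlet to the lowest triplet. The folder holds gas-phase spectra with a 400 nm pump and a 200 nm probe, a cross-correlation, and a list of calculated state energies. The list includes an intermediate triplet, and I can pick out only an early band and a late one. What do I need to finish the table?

The natural move is to fit two components and label the intermediate too brief to accumulate. But it could be slow and invisible. Ionization leaves its hole in place, possibly requiring a cation state I cannot reach. I need every state's configuration, especially for triplets without low singlet twins. For each, I will remove the excited electron and compute 6.2 eV − [E(that cation) − E(state)] at the state's geometry. If that is marginal or negative, the entry stays blank while I arrange extreme-ultraviolet probing or transient absorption, labelling any solution value as such.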